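Does a specific label stay specific throughout an animal? The mouse reporter G42 picks out rapidly firing inhibitory neurons in neocortex. In the olfactory piriform cortex it picks out a different, slower population, so expectations carried between the regions overestimate firing rates.

Fly lines sold as switching genes on only in salivary glands can also mislead. Used to trigger cell death, they can kill all the larvae, probably by acting in other organs, and the glands wrongly seem essential. Both labels are being trusted beyond the places surveyed.

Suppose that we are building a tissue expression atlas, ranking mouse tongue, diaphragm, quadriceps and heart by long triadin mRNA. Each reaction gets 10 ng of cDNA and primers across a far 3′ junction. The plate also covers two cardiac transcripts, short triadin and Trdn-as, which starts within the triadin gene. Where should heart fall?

One identifier is serving across several tissues, and wherever it has an additional source, the target will look too plentiful. Heart is our piriform cortex, with an unlisted activity like that suspected in the flies. Its Trdn-as promoter also produces a sense RNA, whose unannotated first exon is spliced to the downstream triadin exons. Expect heart to score misleadingly high, even with no detectable long protein. For the atlas, the forward primer must precede that promoter.

1. Locate the promoter and the cardiac terminal exon, since exon numbering varies.
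2. Amplify a spliced product from shared sequence around exon 8 into skeletal-specific exons 9–10.
3. For both assays, calculate Q = E^(Cq of quadriceps − Cq of sample), where E is the amplification factor per cycle. A much larger distal Q suggests an internal start.
4. Rank tissues by upstream Q, noting that it includes intermediate isoforms.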